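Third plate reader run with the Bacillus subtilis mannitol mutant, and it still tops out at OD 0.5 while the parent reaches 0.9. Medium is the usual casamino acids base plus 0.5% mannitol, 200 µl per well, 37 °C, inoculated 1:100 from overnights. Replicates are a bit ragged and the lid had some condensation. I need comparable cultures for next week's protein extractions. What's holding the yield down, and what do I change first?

Most likely the mutant is simply running out of usable carbon. If it can't use mannitol, 0.5 is what the casamino acids support, while the parent gets the extra from the sugar. I'd first replace mannitol with 0.5% glucose or glycerol for both strains.

The causes worth considering, likeliest first, are these:

1. The mutant is carbon limited. It will reach about the same OD with or without mannitol, and the parent without mannitol will drop to match. A carbon source both can use fixes this.

2. Mannitol is inhibiting it. If uptake is intact but mtlD is lost, mannitol 1-phosphate can accumulate and become toxic. The mutant will then grow better without mannitol, so omit it or keep exposure brief.

3. The plate is adding noise. Condensation, evaporation and poor aeration probably explain the ragged replicates, though hardly the same gap three times. Use 150 µl, shake vigorously, fill the outer wells with water, and keep the lid a degree or two warmer if the reader allows.

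One plate will separate these. Grow both strains in base alone, with mannitol, with glycerol, and with glucose, using four wells each. Start from washed exponential cultures at the same OD, about 0.02, because Bacillus overnights can lyse or sporulate and restart unevenly. If the mutant also falls short without mannitol, suspect a polar effect or second mutation, and test another clone or backcross it into the parent.

For the extractions, use 25 ml in 250 ml baffled flasks at 37 °C and 200 to 250 rpm. Run one pilot curve, since plate and cuvette ODs differ, then harvest both at the same exponential OD, well below the mutant's plateau. Chill, pellet and freeze promptly, and normalise by total protein.

If you need to see mannitol-induced proteins, avoid glucose, which represses them. Grow both in the base alone, add mannitol in early exponential phase, and harvest 30 to 60 minutes later.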